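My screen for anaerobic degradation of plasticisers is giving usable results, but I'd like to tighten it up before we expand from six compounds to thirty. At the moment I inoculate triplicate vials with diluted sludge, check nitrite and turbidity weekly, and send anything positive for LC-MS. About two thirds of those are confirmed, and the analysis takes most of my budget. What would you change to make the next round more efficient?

I'd add inoculated controls without plasticiser, if you don't already run them, and send samples for LC-MS only when they clearly exceed that background. Sludge carries enough organic matter to produce nitrite and turbidity by itself, which probably explains many of your unconfirmed positives. Run triplicates per sludge batch, shared across compounds, and preincubate the sludge with nitrate for one to two weeks. Evaporate any carrier solvent before adding medium.

Measure nitrate alongside nitrite with a plate assay, since nitrite can disappear in your best cultures and insoluble plasticisers make turbidity unreliable. Start with a threshold of three standard deviations above the controls, and check it against your existing results. Then refeed positives or transfer them at 10%, advancing those that respond again.

Even perfect screening would save only a third of your analyses, so also cut the cost of confirmation. Freeze whole sacrificial vials at the start and end, analyse one endpoint per compound against its sterile control, and run the remaining replicates only for hits. HPLC-UV for phthalates or GC-FID for adipates and citrates is usually cheaper, leaving LC-MS for products, which matter because parent loss may be just ester hydrolysis.

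Extract whole glass vials because these compounds stick to walls, and include a procedural blank, a benzoate positive control and a few apparent negatives.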